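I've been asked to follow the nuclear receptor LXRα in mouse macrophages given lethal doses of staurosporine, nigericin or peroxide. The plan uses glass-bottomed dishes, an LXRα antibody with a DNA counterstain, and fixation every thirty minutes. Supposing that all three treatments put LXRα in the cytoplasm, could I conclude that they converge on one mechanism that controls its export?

Every condition kills the cell, and I'd be watching just one occupant of the nucleus. In that position I can't tell a protein being singled out from a protein leaving with the crowd.

Both can happen to the same receptor. RARγ exits without RARα after TNF plus Smac mimetic, but with it after TNF, cycloheximide and z-VAD. Why the second release is broader is unknown. For LXRα this is only a suspicion, but three similar shifts could have me inventing a common regulator.

As planned, I could report relocation, with specificity untested. To say more, I need a related nuclear protein imaged under each treatment. I'll stain LXRβ in the same macrophages, by the same method, at matched times before rupture, and confirm by fractionation. Wherever LXRα alone moves, I'll report selectivity relative to LXRβ. Wherever both move, I'll report that release isn't specific to LXRα.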